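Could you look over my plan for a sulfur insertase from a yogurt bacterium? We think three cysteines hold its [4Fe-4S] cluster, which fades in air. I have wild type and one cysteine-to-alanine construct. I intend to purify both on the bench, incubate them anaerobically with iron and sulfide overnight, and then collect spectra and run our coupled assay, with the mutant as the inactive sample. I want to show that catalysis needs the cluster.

A reconstituted sample shows what a protein can bind when iron and sulfide are plentiful, which may be far more than it holds through purification. Your mutant could therefore match the wild-type spectrum and keep roughly two-thirds of the activity, wrongly suggesting that the cysteine hardly matters. This is known from very few proteins, so test yours as follows.

First, complete the set of three singles, three doubles and the triple. Make the triple your intended inactive sample, provided that it remains folded.

Second, take spectra as soon as purification ends, keeping time in air equal. Express each A410/A280 as a fraction of the wild-type value. This is your best chance of seeing a defect in the singles.

Third, give all samples the same overnight treatment, desalt, and repeat the spectra at one concentration. The triple will indicate background absorbance.

Finally, vary enzyme amount and time, since coupled assays can compress differences. Compare equal loadings in replicate, looking for stepwise loss as cysteines are removed. Verify the cluster by EPR and iron and sulfide assays.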